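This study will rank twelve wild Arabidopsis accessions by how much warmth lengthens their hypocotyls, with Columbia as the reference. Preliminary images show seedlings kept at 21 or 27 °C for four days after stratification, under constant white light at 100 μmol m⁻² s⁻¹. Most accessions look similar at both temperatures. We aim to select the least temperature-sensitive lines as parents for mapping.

A quick ranking could label lines insensitive when light is hiding their response, as it does through CRY1 in young Columbia. We will therefore specify intensity, schedule and photoperiod jointly. Keeping constant light, we will repeat at about 10 from germination, and at 100 with four cool days before four at the assigned temperature. We will report lengths and 100 × (L27 − L21)/L21, where L is mean length, separately for each regime. Short days, which permit strong responses in bright light, would need their own ranking. These settings come from Columbia, so we will pilot each accession first.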